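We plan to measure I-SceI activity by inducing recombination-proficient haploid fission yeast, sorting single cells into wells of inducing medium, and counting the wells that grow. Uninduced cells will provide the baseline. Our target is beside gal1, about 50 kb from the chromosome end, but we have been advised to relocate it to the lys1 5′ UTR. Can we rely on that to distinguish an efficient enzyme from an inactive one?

Yes. Let f be the fraction of cells cut and r the fraction of those that recover. Relative to baseline, the fraction of wells growing is S = (1 − f) + fr = 1 − f(1 − r).

Beside gal1, nearly every cut cell survives, probably through recombination at a repeat about 20 kb inward. With r near one, S stays near one whatever f is. At lys1, cutting greatly reduces survival, although roughly a quarter of cells can still grow.

Relocate the target, include no-enzyme and no-site controls, and read a sharp drop requiring both as activity.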